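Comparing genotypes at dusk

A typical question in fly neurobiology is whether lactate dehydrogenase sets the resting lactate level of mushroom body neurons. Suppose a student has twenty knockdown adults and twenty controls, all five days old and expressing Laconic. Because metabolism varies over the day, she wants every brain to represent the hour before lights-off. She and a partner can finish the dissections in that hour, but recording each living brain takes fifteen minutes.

Transfer each brain straight from PBS into ice-cold 4% paraformaldehyde, and hold it there for a uniform 30 to 45 minutes. This treatment leaves relative differences in Laconic's signal detectable, so ten hours of live recording can be replaced by imaging slides afterward. Measure YFP/CFP within the γ lobes. Lactate reduces FRET, and the higher ratio expected after knockdown therefore suggests that Ldh keeps these neurons supplied with lactate at rest. As validation remains limited, verify that a 40 mM lactate bath before fixation lowers the ratio against a PBS bath.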